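Yeast rescue tests are meant to show whether a protein transports phosphate, by restoring growth to cells lacking their own transporters. A weak transporter can fail, probably because growth requires it to supply all the phosphorus needed. Adding a second phosphorus source can expose its contribution. In general, a demanding endpoint conceals activity that falls short of it.

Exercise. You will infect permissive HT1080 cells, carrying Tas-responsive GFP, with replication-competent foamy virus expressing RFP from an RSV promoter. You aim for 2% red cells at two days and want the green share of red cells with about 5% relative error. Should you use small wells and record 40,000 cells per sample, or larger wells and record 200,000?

Solution. The events that set the precision must complete a step beyond infection. Wherever a signal needs such a step, assuming that most candidates complete it overstates the yield. An infected cell resembles the yeast with a working transporter, and turning green resembles growth, since Tas expression must first get started from a weak internal promoter. A guess that half succeed predicts 400 double positives from the small wells and makes them look sufficient.

That guess is fivefold too high. With a constitutive marker, only about 10% of red cells are green at this time. Overlap is high with Tas-linked RFP only because silent or defective genomes then go unseen. Unlike the yeast, these cells should get no help over the hurdle, because its success rate is what you are measuring.

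For share p and k double positives, relative error is about sqrt((1 − p)/k). Recording 40,000 cells gives 80 events and 11% error, whereas 200,000 gives 400 and about 5%. Choose the larger wells, and confirm both fractions in a pilot.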